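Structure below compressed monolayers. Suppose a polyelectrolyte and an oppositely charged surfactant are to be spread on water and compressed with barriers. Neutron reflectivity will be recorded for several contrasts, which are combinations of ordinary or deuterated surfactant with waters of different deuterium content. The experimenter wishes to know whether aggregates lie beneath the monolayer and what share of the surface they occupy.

The customary analysis fits one structure to every contrast, which can impose aggregates on a curve that gives no evidence for them. In spread hyperbranched polyethylene imine/dodecyl sulfate at 40 mN/m, deuterated surfactant on D2O resolves none. Deuterated surfactant on air-matched water and ordinary surfactant on D2O jointly give about 40% coverage. Neither the cause nor the reach of this behaviour is established.

Whenever any contrast shows material below the monolayer, compare shared coverage with fits that free one contrast at a time, allowing zero. Retain sharing if it performs about as well. Otherwise, retry it with other plausible polymer profiles and proton exchange fractions, because extra parameters can cover up a mistaken model. Try separating the contrast only if these fail, and record zero as "no structures resolved."

Claim an isotope effect only when ellipsometry on repeat films at equal pressure, averaged over time and corrected for each bare liquid, reproducibly shows the predicted shift. Where no contrast shows underlying material and one structure fits every curve, use the customary analysis.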